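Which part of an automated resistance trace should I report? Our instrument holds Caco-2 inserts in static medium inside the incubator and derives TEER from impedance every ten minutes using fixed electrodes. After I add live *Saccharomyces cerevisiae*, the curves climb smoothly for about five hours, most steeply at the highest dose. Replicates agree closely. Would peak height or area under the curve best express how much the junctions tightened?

Neither can tell you that. During the first six hours or so, live yeast tend to drive TEER upward whether junctions are holding or coming apart. One unconfirmed explanation is that yeast collecting on the monolayer obstruct current. Fixed electrodes improve precision, but their current still crosses both yeast and epithelium. A dose response is also compatible with this nonspecific rise.

From the existing traces, report that resistance increased, as it commonly does with yeast, and that junction status is unknown.

To find out, rerun with Lucifer Yellow at 1 mg/mL in the apical inoculum and in medium controls. Measure basal fluorescence, F, at 425 nm excitation and 540 nm emission, starting at addition and continuing hourly for a minimum of seven hours. Plot 100 × (treated F(t) − F(0)) / (control F(t) − F(0)). Real tightening remains possible and should bring this reliably below 100. Values above 100 mean leakage, which implicates junctions if a cell-death assay shows intact cells.

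Your instrument remains useful for checking monolayers beforehand and testing sterile-filtered supernatants.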